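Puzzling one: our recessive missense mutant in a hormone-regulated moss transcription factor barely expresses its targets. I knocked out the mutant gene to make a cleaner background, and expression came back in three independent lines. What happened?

Most likely the mutant protein was actively holding its targets down, so this isn't a simple loss of function. Such alleles can be recessive if wild-type protein outcompetes them, though check how that was scored, since moss gametophytes are haploid. Three independent lines make an unrelated suppressor unlikely.

Your factor may normally repress until the hormone removes it or converts it into an activator, with the mutant stuck repressing. Or, if it still binds DNA or partners but can't activate, it may block paralogs that take over once it's gone. Less likely, a frameshifted transcript triggers paralog upregulation, or your edit leaves a working protein lacking the bad residue.

First, sequence the transcript in your knockouts, then measure targets and paralogs by qPCR in wild type, mutant and knockout, with and without hormone. In the knockout, roughly normal induction favors paralog cover, while high expression without hormone suggests a repressor. Normal basal expression with no induction fits a switch from repressor to activator. To test for repression, knock the factor out in a hormone signaling mutant, where low basal expression should recover. If paralog transcripts rise, check whether that persists after deleting the whole locus.

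The decisive test of the allele is to put the missense and wild-type versions back into the knockout at native levels. Only the missense version should keep targets off with hormone present. Tag both so you can also compare stability and promoter binding. If the mechanism is still ambiguous, knock out the closest paralog in your null, which should lower expression if it was covering.

Keep the original mutant, since it may reveal more about the mechanism, but infer the factor's normal role from the nulls.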